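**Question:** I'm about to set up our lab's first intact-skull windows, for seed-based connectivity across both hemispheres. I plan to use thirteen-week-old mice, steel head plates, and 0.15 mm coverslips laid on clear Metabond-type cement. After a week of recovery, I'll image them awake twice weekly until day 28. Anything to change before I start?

**Best answer:** Ask who decides when your window hardens. With a mix-and-set material, the reaction decides, and anything you haven't put right by then stays there.

Your cement could leave bubbles or drying artifacts over the cortex. If one covers a seed, that seed's trace will be degraded, and a whole network may look weakly connected. Practiced groups do get months from Metabond, so the record is mixed, but you have no track record of your own yet.

Try NOA61 optical adhesive, which waits for UV and so lets you inspect first. Set the coverslip on a small central drop, fill around it, and chase out every bubble under the scope. Only then shield the eyes and cure, stopping once it's solid because curing generates heat. No chemical pretreatment is needed. Check for blind patches that day and weekly, and mask any you find together with their mirror pixels.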